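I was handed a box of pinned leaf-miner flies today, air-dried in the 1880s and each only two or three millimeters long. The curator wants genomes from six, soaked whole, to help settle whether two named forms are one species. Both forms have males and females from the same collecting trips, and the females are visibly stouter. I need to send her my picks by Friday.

My first instinct is to grab the stout females for their extra DNA. But they may have rotted longer before drying, and in flies this tiny, preservation seems to beat bulk. If a 1 mg Drosophila male this old can give a good genome, smallness needn't scare me. I'll choose two males and one female per form, and save most spare reads for the females. The evidence is slim, comes from another family and is mixed across labs, so I'll compare the sexes' autosomal quality within each trip on a shallow run first.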